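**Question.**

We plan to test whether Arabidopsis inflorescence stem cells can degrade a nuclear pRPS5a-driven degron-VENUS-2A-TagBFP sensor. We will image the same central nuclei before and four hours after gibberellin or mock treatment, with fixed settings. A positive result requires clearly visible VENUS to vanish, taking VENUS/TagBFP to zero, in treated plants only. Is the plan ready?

**Model answer.** The readout uses an internal reference, which can distort an effect if it behaves unexpectedly. A mouse ear's shaded face, for example, loses deep pigment when the other face is irradiated, exaggerating the contrast. Here, the central ratio is low even without a degron, for unknown reasons, so comparisons with the periphery overstate signaling.

That dip is probably present, but it can't change this answer. It is already in the starting image and in the mocks, and rescaling a ratio can't turn visible VENUS into none. Run the plan as written, scoring each meristem as one replicate. Disappearance after hormone alone shows that these cells can degrade the sensor.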